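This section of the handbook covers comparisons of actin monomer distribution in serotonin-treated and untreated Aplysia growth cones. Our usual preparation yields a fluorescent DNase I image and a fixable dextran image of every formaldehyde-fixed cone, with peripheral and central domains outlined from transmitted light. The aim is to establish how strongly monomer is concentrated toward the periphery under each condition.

1. Reserve live sister dishes for each treatment, with about twelve cones per group. DNase I also recognizes pointed ends and mitochondria, whose contribution the usual images cannot reveal.
2. Extract these cells before any fixation, for 3–5 minutes, so that monomer escapes. Use 1% Triton X-100 in 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, and 4% PEG 35,000. Include 10 µM phalloidin and 10 µM taxol to preserve polymers, plus salts and sucrose to reach about 1000 mOsm.
3. Wash once and fix. Use 5 µg/mL DNase I and the same acquisition settings for both groups, so intensities are comparable.
4. Calculate f for each domain as the extracted group's mean DNase I signal over the fixed-first group's. Omit dextran, since extraction removes it.
5. In fixed-first cones, divide peripheral DNase I/dextran by central DNase I/dextran to cancel loading differences.
6. Always quote f with this enrichment. Higher central f, expected from mitochondria, implies a probable underestimate, whereas higher peripheral f warns of an artifact. Repeat across cultures, because that expectation rests on little data.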